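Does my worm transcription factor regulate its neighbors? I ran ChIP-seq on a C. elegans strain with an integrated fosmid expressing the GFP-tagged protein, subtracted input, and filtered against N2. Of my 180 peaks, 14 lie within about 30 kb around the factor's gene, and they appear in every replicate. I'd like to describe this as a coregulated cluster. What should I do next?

First find the fosmid's genomic coordinates and set aside every peak between its ends. Its extra copies all align there, probably inflating background: multiplying ChIP and input by c also multiplies their difference by c. N2 lacks those copies and every tagged replicate has them, so neither check protects you.

Derive the motif from the remaining peaks. Restore individual sites only with independent support, such as a strong match at a distinct summit, provided random windows in that interval rarely match. The others stay unresolved and cannot support your cluster.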